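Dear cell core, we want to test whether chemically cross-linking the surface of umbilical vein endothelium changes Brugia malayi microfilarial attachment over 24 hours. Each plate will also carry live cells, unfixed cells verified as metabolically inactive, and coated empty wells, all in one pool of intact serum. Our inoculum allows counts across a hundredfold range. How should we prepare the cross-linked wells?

Most people would worry first about unequal complement, but your single serum pool settles that.

Cross-linkers both kill cells and remodel them, and a treatment with two actions can hide an effect when it serves as the baseline. Aldehydes can increase worm binding at least tenfold where azide apparently changes little, so fixed cells make a doubtful inert control.

In your design, though, surface modification is the treatment under study, and the baselines are unfixed. Laboratories report mixed results, and your experiment is itself the check.

Use ordinary fixation: ten minutes in 4% formaldehyde, followed by thorough rinsing before adding worms. If binding rises only in those wells, attribute it to fixation chemistry rather than loss of cell activity.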